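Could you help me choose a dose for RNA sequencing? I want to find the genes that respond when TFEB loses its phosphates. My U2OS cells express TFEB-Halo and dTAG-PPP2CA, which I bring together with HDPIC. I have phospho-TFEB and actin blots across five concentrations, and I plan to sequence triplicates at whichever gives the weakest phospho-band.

First blot those lysates for total TFEB, or you may sequence the consequences of losing it. Chloroalkane HaloTag-dTAG bridges can deplete TFEB-Halo dose-dependently without detectably dephosphorylating it. Calculate total/actin and phospho/total separately, then repeat with inactive PPP2CA and dTAG alone at matched expression. Choose a dose only if a downshift or lower phospho/total requires both compound and active enzyme. If TFEB merely fades in every line, switch to bromoTAG and dTAG with non-covalent BDPIC, through which the same phosphatase dephosphorylates TFEB rapidly. Validate that pairing likewise before collecting RNA.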